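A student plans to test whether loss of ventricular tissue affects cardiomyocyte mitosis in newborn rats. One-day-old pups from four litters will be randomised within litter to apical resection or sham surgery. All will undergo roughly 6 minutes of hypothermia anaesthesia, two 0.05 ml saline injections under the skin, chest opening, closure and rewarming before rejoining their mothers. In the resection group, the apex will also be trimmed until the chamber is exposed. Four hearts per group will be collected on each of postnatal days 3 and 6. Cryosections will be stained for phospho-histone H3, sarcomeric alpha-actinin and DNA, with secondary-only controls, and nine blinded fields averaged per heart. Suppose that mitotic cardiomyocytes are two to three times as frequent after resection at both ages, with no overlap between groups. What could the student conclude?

Phospho-histone H3 marks mitotic nuclei, and alpha-actinin identifies the cells containing them as cardiomyocytes. Randomising within litters balances maternal and litter effects, blinding protects the scoring, and averaging the fields correctly makes each heart one observation. Four hearts per group is a small sample, but complete separation gives a two-sided rank-test probability of about 0.03, and the same large difference appears in separate animals at a second age.

Could chilling, chest opening and handling have shifted mitosis enough to make the shams a misleading baseline? They might move it somewhat relative to untouched pups. However, both groups receive the same 6 minutes or so of hypothermia, the same injections, and the same chest surgery and rewarming. To create a two- to threefold gap, those procedures would have to differ substantially between groups, and here they are matched. The added step is removal of the apex, so the sham is the right baseline for measuring its effect.

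The measurement is of mitosis, which in rat cardiomyocytes at this age can end in either cell division or binucleation, so the conclusion should be worded in those terms.

The student can conclude that apical resection in one-day-old rats increases the frequency of cardiomyocyte mitosis roughly two- to threefold over sham surgery, at both two and five days after the operation.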